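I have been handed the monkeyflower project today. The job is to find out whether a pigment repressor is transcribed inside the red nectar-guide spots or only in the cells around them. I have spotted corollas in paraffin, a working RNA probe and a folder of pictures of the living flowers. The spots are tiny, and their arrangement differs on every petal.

Ordinarily I would locate spots from the live pictures, but matching curved petals to shrunken slices could misplace an entire spot. In snapdragon, anthocyanin can survive embedding, fading only with dewaxing and subsequent treatment. That qualitative observation may not hold for monkeyflower, so I will examine one unstained section still in paraffin.

If its spots are crisp, I will photograph all sections before dewaxing, rephotograph them after hybridization, and align by veins. Each spot then becomes its own reference. Otherwise, I will rely on landmarks in the live pictures.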